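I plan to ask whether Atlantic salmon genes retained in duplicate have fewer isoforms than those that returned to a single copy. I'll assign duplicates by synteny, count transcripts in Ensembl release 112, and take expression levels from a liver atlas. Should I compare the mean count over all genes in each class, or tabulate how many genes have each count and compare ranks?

Both options rely on a tally kept by an automated process, which need not record everything it finds. When a tally stops at a limit, all larger values get the same entry. The group with more large values loses more, so groups usually look closer than they are.

Your tally is the annotation, and in that salmon release it stops at ten transcripts per gene. The reason is probably a technical cap, though this is unconfirmed. If single-copy genes really are richer in isoforms, their mean would suffer more, and you could wrongly decide that duplication makes little difference.

Take the second route, and read ten as "ten or more". Tabulate distinct transcripts per gene in the whole, unfiltered annotation, then report the fraction of each class at ten. Run a permutation Wilcoxon test, stratified by expression, once without those genes and once with them tied in the top category. If the conclusions differ, say that the result depends on uncertain counts.

Should you also want means, remove the genes at ten from both classes first. This lowers the means further and isn't known to reduce bias, so label them as describing only genes with nine or fewer annotated transcripts.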